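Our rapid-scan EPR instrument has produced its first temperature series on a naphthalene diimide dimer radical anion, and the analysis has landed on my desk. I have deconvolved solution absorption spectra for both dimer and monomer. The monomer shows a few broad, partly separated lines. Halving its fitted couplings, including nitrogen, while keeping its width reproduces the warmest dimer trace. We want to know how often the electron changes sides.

Unresolved proton couplings are averaged by hopping just as resolved couplings are, whichever way the spectrum is acquired. That narrowing can mask exchange broadening, so my match establishes neither negligible hidden protons nor the fast limit. Exchanging only the visible couplings could fail.

I need frozen-solution ENDOR to measure the hidden couplings, then a model exchanging the largest isotropic ones too. Using it with negligible exchange, I will refit the monomer's residual width at each temperature, then fix that and fit the dimer's rate. This is little tested, so I will compare fits with and without those protons.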